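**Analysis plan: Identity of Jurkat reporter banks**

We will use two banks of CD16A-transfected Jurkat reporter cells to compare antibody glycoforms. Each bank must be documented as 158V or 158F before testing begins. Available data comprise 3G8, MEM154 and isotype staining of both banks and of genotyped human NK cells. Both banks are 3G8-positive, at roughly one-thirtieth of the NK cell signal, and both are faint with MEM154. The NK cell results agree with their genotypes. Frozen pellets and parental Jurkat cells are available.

The banks are far dimmer with 3G8 than the cells used to check MEM154. On NK-92 transfectants, MEM154 can be faint even when the receptor is V, probably because receptor density is low. We will therefore not classify either bank as F from its staining, despite the correct donor results. The density explanation is untested and extending it to Jurkat is an inference, which step 3 will help check.

1. **Expression.** We will calculate each staining ratio as antibody geometric mean fluorescence divided by isotype geometric mean fluorescence. The 3G8 ratio will document surface receptor. It will be treated as an approximate measure of density because 3G8 binds V somewhat better.

2. **Primary assignment.** Sequence alone will determine identity. We will amplify and sequence CD16A cDNA from each bank across residues 48 and 158. Parental cells will control for any host transcript, and reactions lacking reverse transcriptase will control for contaminating DNA. A verified construct sequence is the fallback. Any bank made by co-transfection will be deep sequenced, without assuming equal variant proportions.

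3. **Supporting staining.** If sequence-verified V and F Jurkat transfectants are available, we will culture and stain them alongside the banks, at similar 3G8 signals. MEM154 and its ratio to 3G8 will be interpreted only if these controls separate reproducibly. We will not borrow cutoffs from donors or other lines.

4. **Apparent conflicts.** A bank with a V sequence and faint MEM154 will be recorded as V. Reporter responses will not be used to assign variants, because saturating antibody can hide differences and results at lower doses may depend on the target. Culture changes that raise 3G8 staining will not replace sequencing either.

5. **Reporting.** Pending sequence, each record will read "CD16A-positive by 3G8; residue 158 undetermined." Glycoform results will be attributed to a variant only after assignment.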